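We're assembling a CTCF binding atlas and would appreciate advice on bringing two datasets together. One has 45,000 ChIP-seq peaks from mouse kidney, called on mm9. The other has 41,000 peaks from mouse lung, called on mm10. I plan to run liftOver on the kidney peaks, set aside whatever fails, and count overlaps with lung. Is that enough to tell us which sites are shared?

Yes, go ahead. LiftOver failures become misleading when they are read as missing orthologous sequence between species as distant as human and mouse. There, alignment pipelines recover different diverged regions, and an independent multispecies alignment is needed before calling a peak non-alignable. Both of your datasets are mouse. The two assemblies contain nearly identical sequence over most of their length, so the standard chains are sufficient.

Give each kidney peak an ID and run liftOver with mm9ToMm10.over.chain.gz, keeping the default minMatch of 0.95. Nearly all peaks should convert. If many fail, check the chromosome names and confirm that the input really is on mm9. Report the few you set aside as not converted to mm10, and leave them out of the denominator.

Apply the same mm10 blacklist to both sets, then use bedtools intersect with -u to count converted kidney peaks that overlap a lung peak. State your overlap rule and the number of unconverted peaks in the methods.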